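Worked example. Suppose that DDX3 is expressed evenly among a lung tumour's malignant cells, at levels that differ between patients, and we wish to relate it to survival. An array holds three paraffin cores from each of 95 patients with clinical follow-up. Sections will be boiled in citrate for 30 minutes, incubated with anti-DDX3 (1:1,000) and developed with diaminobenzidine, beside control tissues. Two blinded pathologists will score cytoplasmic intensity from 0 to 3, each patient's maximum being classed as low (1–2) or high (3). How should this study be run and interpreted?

Heating in citrate exposes epitopes masked by fixation, and diaminobenzidine leaves a brown deposit where antibody binds. Under uniform conditions, its intensity gives a rough ranking of DDX3 abundance. Scoring intensity alone could mislead if tumours were patchy, since one dark focus would make a patient high. Here expression is even among malignant cells, so the proportion stained would add little, and the maximum of three cores should represent the tumour well.

The study can therefore run as designed. Stain the sections in one batch, check the positive and negative controls, and score only malignant cells. Record agreement between the pathologists and resolve differences before revealing outcomes. Decide beforehand how to handle any zero scores, most naturally by grouping them with low.

Compare the groups using Kaplan–Meier curves and a log-rank test, then estimate a hazard ratio and confidence interval by Cox regression, adjusting for stage and other major factors as the number of deaths allows. Shorter survival in the high group would support DDX3 as a prognostic marker, without establishing causation.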